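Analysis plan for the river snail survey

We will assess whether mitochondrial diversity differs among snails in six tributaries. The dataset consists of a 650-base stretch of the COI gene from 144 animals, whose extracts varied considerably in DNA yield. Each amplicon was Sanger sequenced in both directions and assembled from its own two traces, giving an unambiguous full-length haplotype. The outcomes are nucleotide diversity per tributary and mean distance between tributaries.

Selecting samples by read depth is warranted when short reads of uneven depth are called against a reference, because shallow samples then lose true differences. Our haplotypes were read directly and completely from Sanger traces, so that mechanism is absent.

We will align all 144 sequences, check the reading frame for signs of nuclear copies, and divide each pair's differences by 650. Means within tributaries will estimate π, and means between tributaries will estimate Dxy. Every verified haplotype will contribute without adjustment, and conclusions will apply to this mitochondrial locus.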